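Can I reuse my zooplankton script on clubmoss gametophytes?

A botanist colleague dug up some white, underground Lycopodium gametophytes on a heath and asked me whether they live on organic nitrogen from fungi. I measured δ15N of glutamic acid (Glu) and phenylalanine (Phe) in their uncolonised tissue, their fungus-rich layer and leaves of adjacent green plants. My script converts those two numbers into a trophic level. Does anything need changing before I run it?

These values arise as each organism processes the amino acids it acquires. Zooplankton enrich Glu and leave Phe almost alone, which is why your script works, and fungi behave similarly. Plants nourished by fungi appear to do the opposite: Glu passes through nearly unchanged, while Phe gains around 10–20‰, probably through deamination for phenylpropanoid synthesis. The two successive rises offset each other in Glu − Phe, so your script could call a fungus-fed gametophyte an autotroph.

Have it report four differences for each sampling spot. Take uncolonised tissue minus the mean of the adjacent green plants, for Glu and for Phe individually. Then take uncolonised tissue minus the fungus-rich layer for each. Fungal organic nitrogen is supported when the first two clearly exceed the scatter among green plants and Phe is the larger of the last two.

The evidence for this pattern is sparse, and extending it to clubmosses is exploratory. Your fungal layer also contains plant cells. Look for agreement with bulk δ13C, δ15N and nitrogen content, and leave claims of proven transfer to a tracer experiment.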